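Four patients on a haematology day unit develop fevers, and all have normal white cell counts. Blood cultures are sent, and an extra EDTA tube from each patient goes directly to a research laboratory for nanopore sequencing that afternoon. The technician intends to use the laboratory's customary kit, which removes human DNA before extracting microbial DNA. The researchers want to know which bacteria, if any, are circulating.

**Which detail determines whether the customary kit is suitable?**

The sequenced blood comes directly from EDTA tubes. Host depletion becomes a needless risk to DNA purity once a culture bottle has flagged, because the microbes have then multiplied enough to dominate. Nothing has enriched them in these tubes, so the kit is appropriate.

**Why would filtering reads by computer be insufficient?**

A millilitre of blood holds millions of white cells and often only a few bacteria. Nearly every read would be human. The ideal gain from depletion is 1/(1−h), where h is the host proportion of bases. This is roughly 1.6 for positive broth but exceeds 1,000 once h passes 0.999.

**How should the technician proceed?**

The technician should lyse the blood cells selectively, digest their DNA, collect the microbes and extract as the kit directs, carrying a blank throughout. After checking yield and purity, they should prepare low-input libraries, sequence and filter out leftover human reads. Any hits need comparison with the blank and the cultures. Finding nothing cannot rule out bacteraemia.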